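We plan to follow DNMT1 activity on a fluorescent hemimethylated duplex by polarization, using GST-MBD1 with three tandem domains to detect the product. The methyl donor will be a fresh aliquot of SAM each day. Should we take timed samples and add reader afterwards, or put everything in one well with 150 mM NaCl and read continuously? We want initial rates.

Degraded SAM is what most people would ask about, and fresh aliquots cover it. Your choice turns on whether a catalyst and a multivalent detector can share a buffer. Detectors with repeated sites may cling to substrate and product alike unless conditions weaken their incidental contacts, and enzymes often dislike those conditions. If your reader binds the starting duplex, polarization will begin high and barely move, making active DNMT1 look dead.

At 150 mM NaCl, with no competitor DNA, tandem MBD1 can be almost blind to methylation, probably because electrostatic binding dominates. It can discriminate at 400 mM, but salt inhibits DNMT1, so take timed samples.

Run the reaction without NaCl. Stop each sample with an equal volume of 3 µM reader in 800 mM NaCl, giving 1.5 µM and 400 mM, and read after 10–15 minutes. Other labs report mixed results, so first titrate reader against pure substrate and product across 150–400 mM NaCl, and adjust the stop solution to suit.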